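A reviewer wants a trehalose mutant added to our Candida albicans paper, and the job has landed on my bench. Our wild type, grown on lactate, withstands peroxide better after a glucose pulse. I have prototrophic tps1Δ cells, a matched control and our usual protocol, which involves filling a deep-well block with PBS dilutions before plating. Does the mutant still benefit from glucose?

That block worries me. PBS can kill this mutant within 20 minutes, seemingly by hypoosmotic shock. Dividing by unchallenged counts won't help if stressed cells suffer a different loss, and I could report protection that isn't there.

I'll hold both strains, from every treatment, in PBS, medium and 1 M sorbitol for my longest handling time, then plate and calculate recovery against medium. If sorbitol performs well, I'll use it for every dilution, wash and quench. Then I'll test glucose, lowering the mutant's peroxide dose so that harm is measurable too.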